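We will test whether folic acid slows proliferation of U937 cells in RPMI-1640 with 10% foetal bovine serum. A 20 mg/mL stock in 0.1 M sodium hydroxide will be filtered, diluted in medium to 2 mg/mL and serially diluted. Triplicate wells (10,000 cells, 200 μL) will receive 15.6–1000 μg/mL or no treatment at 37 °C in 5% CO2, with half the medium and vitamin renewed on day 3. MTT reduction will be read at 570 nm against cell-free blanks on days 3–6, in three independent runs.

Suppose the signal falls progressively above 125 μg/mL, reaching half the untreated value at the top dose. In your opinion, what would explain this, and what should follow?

Let's begin with the sodium hydroxide, since it rises in step with the vitamin and alkaline medium could slow growth. Our top dose is a twentyfold dilution of stock, so nominally we add 5 mM base. But folic acid at 20 mg/mL is about 45 mM, and its two carboxyl groups consume about 91 of the stock's 100 mM hydroxide. That leaves roughly 0.5 mM excess base in the top wells, against about 24 mM bicarbonate under CO2. We expect a pH shift of roughly 0.01 and an osmolality change of a few percent at most, far too little to halve growth.

Next we ask whether less formazan means fewer cells. Folate absorbs negligibly at 570 nm, and any direct reduction of MTT would raise the signal. Reduced metabolism per cell could contribute, however, and MTT cannot distinguish slower division from death. Over several days, a modest slowing is enough to explain the result, since halving the signal takes only one lost doubling.

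Could crowding mislead us? Starting at 50,000 cells per mL, untreated wells may approach a plateau by days 5 or 6. That would let treated wells catch up and shrink the difference, so it would not create this dose response.

The likeliest explanation is therefore real inhibition of U937 growth by high-dose folic acid, with the signal halved at about 1000 μg/mL, or 2.3 mM. We should follow with direct viable counts on days 3 and 4, then EdU or cell-cycle analysis and annexin V staining to separate slowing from killing. Any vehicle control should match final pH and sodium, because plain 5 mM hydroxide supplies about ten times our actual excess base. We should also describe the effect as pharmacological, since the top dose is about a thousand times the folic acid already in RPMI.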